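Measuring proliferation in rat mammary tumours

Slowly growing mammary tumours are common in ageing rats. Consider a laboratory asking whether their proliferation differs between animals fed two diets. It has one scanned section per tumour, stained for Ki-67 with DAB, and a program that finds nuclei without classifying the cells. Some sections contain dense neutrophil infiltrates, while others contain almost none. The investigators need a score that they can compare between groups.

Most people would first count every brown nucleus. However, neutrophils can stain weakly and nonspecifically, making inflamed tumours appear more proliferative, even per unit area. Instead, grade nuclei by intensity and divide the strongly positive count by tumour area in mm². Choose the limit on inflamed sections so that it rejects recognisable neutrophils but retains clearly labelled tumour nuclei. Keep the other counts, because pale cycling cells are lost too. Support for this approach is limited and comes from canine mast cell tumours, so check it by double labelling with a tumour marker.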